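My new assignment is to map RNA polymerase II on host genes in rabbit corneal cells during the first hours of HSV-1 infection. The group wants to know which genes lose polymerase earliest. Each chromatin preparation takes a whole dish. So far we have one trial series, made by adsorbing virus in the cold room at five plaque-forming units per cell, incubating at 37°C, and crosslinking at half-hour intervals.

Every chromatin profile pools cells running on their own clocks. Those clocks seem to diverge largely after viral DNA reaches the nucleus, so stricter adsorption would gain me little. What should matter most is bringing the chilled, washed dishes promptly to 39°C and never letting them cool. I'll rehearse that in a dummy dish and use 20 units per cell, so the median cell trails the leaders less. Heat itself redistributes polymerase, which means matched 39°C mocks. Findings from a heat-responsive reporter in Vero cells may not transfer, so I'll test whether a native viral gene starts more uniformly than at 37°C.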